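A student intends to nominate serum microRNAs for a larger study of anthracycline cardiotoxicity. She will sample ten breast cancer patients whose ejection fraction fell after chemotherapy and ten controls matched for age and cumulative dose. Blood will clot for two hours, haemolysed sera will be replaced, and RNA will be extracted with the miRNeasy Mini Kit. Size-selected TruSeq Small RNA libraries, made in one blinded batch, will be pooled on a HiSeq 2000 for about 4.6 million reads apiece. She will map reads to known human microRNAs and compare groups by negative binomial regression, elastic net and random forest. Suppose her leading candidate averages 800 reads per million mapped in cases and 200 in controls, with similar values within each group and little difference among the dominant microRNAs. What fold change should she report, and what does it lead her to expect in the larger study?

She should report about fourfold higher relative abundance in cases, a log2 fold change of 2, with the confidence interval and adjusted P value from her regression. She can reasonably expect a clear elevation in a larger study of similar patients sampled the same way, though perhaps somewhat less than fourfold.

The ratio is 800 divided by 200, and the counts are ample. Even if only a tenth of the reads map to microRNAs, she would have roughly 370 reads per case and 90 per control. Because the dominant microRNAs barely differ, a shift in the denominator does not explain the result. Matching, uniform clotting, exclusion of haemolysed sera and a single blinded batch also leave little room for handling or dose to separate the groups.

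Picking the best of several hundred microRNAs tends to exaggerate its effect, so could this be a lucky winner? That would require large variation between patients, whereas her values are similar within each group. Taking a within-group variation of 30% for illustration, ten patients per group gives a standard error of roughly 0.2 log2 units. The largest chance difference among several hundred such microRNAs would be around three standard errors, or 1.5-fold. Her difference is about ten standard errors. Selection may have inflated it modestly, but is very unlikely to have created it, and the candidate deserves its place in the larger study.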